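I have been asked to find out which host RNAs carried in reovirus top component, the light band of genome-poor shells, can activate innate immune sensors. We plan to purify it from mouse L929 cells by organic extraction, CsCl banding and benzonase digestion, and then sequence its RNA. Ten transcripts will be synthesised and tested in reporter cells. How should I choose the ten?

My first thought is to take the ten with the most reads, since they survived benzonase. But this purification delivers host RNA even from uninfected L929 cells, which have no capsids. In one strain, and perhaps others, 18S rRNA is plentiful in the light band without being significantly enriched over that background. I could spend months on an RNA that excites the reporter and was never in a shell.

What I need most is an uninfected mock taken through the whole purification.

I will process 2 × 10^8 infected cells and 2 × 10^8 uninfected cells identically, in replicate. From each mock gradient I will draw 250 µL at the position of the light band, whether or not anything is visible there, and sequence it alongside the band.

In edgeR, I will keep genes above 1 count per million (CPM) in at least two samples. A candidate must then have adjusted p < 0.01, at least eightfold enrichment over mock, and mean log2 CPM above 0.5 across the light-band samples. I will confirm each by RT-qPCR on equal volumes of band and mock.

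Background that appears only during infection could still pass, so I will also sequence total RNA from both cultures at harvest to see which candidates are simply induced.

The screen can overlook RNA packaged nonselectively, because sequencing compares proportions. If we want rRNA on the panel, I will digest equal volumes of dialysed band and mock, from equal cell numbers, with 1 U/µL benzonase for 1 h at 37 °C. I will stop with EDTA, add a recovery spike at extraction, and run 18S RT-qPCR with an extraction blank and no-RT controls. A mock far above the blank and within two cycles of the band means background can explain much of the rRNA. Any other result leaves it unexplained, with enclosure still to be tested directly.

I will seed the uninfected cultures with the others and order templates only for transcripts confirmed as enriched.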